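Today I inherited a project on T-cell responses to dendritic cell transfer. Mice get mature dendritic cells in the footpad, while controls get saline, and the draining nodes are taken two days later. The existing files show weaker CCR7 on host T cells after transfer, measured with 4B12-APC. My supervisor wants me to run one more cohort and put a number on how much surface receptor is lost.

The transferred cells are a source of CCL19, and only one group received them. That ligand can block 4B12 from binding CCR7, so the "lost" receptor may still be on the surface. Simply subtracting group medians would mix occupancy with abundance.

I'll halve each mouse's suspension, controls too, keeping everything chilled to limit recycling. Before antibody, half goes into ice-cold 0.2 M acetic acid with 0.5 M NaCl and half into buffer. Then I'll neutralize straight away, wash twice and stain together, with viability dye and fluorescence-minus-one tubes.

This effect hasn't held up in every lab, so I need to see it myself in cells preloaded with CCL19 on ice. They will also set my timing: the minimum, around 15–60 seconds, that brings staining back without damaging unloaded cells or their markers.

Using background-corrected medians in matched subsets, 1 − mock/acid roughly estimates the hidden share. If washing lifts the transfer group to washed controls, masking is likely. Any remainder sends me to permeabilized staining and mRNA. Transferring CCL19-deficient cells would test the source.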